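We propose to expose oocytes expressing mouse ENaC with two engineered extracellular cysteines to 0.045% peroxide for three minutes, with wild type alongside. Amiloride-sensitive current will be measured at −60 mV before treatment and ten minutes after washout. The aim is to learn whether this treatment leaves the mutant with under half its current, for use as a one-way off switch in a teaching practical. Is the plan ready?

An oxidant can reach the same readout by several reactions, so I checked whether you credit their total to just one. In fibroblasts, a high dose of TGFβ receptor inhibitor can itself drive collagen remodeling, probably through another target, and thereby misrepresent the receptor's role.

Something comparable may well occur here. Peroxide can inhibit through an unpartnered cysteine, in a way that DTT cannot reverse, so comparison with wild type can exaggerate what a crosslink does.

However, you make no claim about a crosslink, and you never need the current back. Loss by either reaction counts equally toward your threshold, and your recording measures that total directly. Please run it as proposed.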